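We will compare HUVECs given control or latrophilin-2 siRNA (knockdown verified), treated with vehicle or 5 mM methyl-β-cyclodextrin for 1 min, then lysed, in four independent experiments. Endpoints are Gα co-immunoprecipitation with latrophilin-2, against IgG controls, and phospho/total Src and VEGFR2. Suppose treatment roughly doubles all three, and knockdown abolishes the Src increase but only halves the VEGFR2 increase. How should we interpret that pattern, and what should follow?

The obvious reading is that acute cholesterol extraction increases latrophilin-2 association with Gα and activates Src through this receptor, while VEGFR2 activation depends on it only partly. The remaining VEGFR2 response could come from a parallel route or residual receptor.

Could cyclodextrin instead be disrupting actin and triggering signalling through general structural disturbance? That would require substantial disruption within 60 seconds, whereas gross cytoskeletal changes generally accompany deeper depletion over tens of minutes. One minute at 5 mM mainly removes readily accessible plasma membrane cholesterol. Both siRNA groups also receive the same treatment, so indiscriminate damage should still activate Src after knockdown, yet that response disappears.

General disturbance is therefore an unlikely explanation. We will follow with siRNA-resistant latrophilin-2 rescue, cholesterol-loaded cyclodextrin to confirm cholesterol dependence, and G protein and Src inhibition to order the pathway. The straightforward interpretation holds: brief treatment promotes latrophilin-2–Gα association, and latrophilin-2 is required for the Src response and contributes to the VEGFR2 response.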